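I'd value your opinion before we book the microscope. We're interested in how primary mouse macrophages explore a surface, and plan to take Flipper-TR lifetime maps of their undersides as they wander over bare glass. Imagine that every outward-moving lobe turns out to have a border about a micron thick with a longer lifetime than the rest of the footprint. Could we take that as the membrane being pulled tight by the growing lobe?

A thin high-lifetime border can occur without protrusion. On glass, it appears at retracting U2OS and RPE1 edges and survives actin arrest in micropatterned HeLa. Your macrophages may have it too, so that picture would leave the question open.

Measure lifetime at least 10 µm inward from growing and withdrawing lobes. Then give 1 µM latrunculin A for 30 min and remeasure cells that stay spread. If the border persists in both controls, omit the outer 2 µm, and base your claim on whether growing lobes have a longer, drug-sensitive decline.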